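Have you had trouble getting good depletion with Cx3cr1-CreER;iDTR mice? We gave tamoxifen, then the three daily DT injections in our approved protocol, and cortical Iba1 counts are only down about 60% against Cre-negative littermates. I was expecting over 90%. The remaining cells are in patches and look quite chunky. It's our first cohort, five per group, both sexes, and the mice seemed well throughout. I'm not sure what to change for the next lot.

Rapid rebound is a known problem with this model, and patches of chunky cells suggest survivors repopulating. Numbers are lowest about one to three days after DT and can recover substantially within a week, so you may have missed the trough.

Next time, collect three mice one day after the last injection and three at your original interval. Stain for Iba1, Ki67 and P2RY12 or TMEM119, since Iba1 also labels incoming macrophages. Low early counts followed by proliferating clusters confirm rebound.

If early depletion is also poor, check DTR (human HB-EGF) staining in tamoxifen-only mice. Patchy expression means optimising tamoxifen, starting with whether it fully dissolved. Uniform expression points to weak toxin, so use fresh single-use aliquots.

For sustained depletion, consider adding PLX5622 chow (1,200 ppm) to your protocol.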